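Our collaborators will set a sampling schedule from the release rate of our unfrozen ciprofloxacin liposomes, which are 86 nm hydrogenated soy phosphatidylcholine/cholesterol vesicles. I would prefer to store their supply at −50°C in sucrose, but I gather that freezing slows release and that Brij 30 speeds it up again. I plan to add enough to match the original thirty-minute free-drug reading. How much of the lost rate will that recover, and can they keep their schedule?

Matching thirty-minute readings is the usual approach, but it counts drug that was free from the start as though it had been released during the assay. Brij 30 mainly adds such a burst, roughly a twentieth to a fifth of the drug across 0.05–0.3% at −50°C.

It does recover some rate. Freeze-thaw cuts early release to about half the unfrozen value, and more Brij 30 brings it up to about two-thirds. Within that dose range, expect to regain at best around a third of what was lost. These figures apply in vitro after a single freeze.

To characterize frozen material, use 4:1 sucrose to lipid by weight and keep unfrozen and surfactant-free frozen controls. Thaw, vortex, and measure the percentage free at zero and thirty minutes in 50% serum at 37°C. Report the first value, R0, as burst, and use the second, R30, to calculate the rate as 100 × (R30 − R0)/(100 − R0).

Your collaborators' schedule depends on the original rate, which Brij 30 will not restore, so send them unfrozen liposomes.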